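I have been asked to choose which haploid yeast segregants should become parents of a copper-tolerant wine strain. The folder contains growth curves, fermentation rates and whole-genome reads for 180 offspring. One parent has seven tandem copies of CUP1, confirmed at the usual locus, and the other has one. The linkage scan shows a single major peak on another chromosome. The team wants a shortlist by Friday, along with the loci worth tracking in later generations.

I could select on the major peak and forget CUP1, but that assumes the scan tested its dosage. It only tested which parent supplied the region. An array can shrink or grow while its flanking markers stay the same, so the shortlist has to wait for copy counts.

First, I will estimate copies in every phenotyped segregant, dividing mean deduplicated depth over the repeat unit by depth over single-copy flanks, with one unit in my reference. If the reads came from different cultures than the assays, quantitative PCR on the assayed material would be better.

Next, I will plot counts by flanking haplotype and calculate f, the difference between the class means divided by the parental difference of six. With a linear effect, the sample needed grows roughly as 1/f², so retaining half the difference would demand about four times as many offspring. Since depth only gives a culture's average, I will also look for instability in sister clones and in parental long reads spanning the array.

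Then I will tabulate copies against the major-peak allele, make sure every available combination is phenotyped, and flag sparse ones. The decisive fit is trait = a + b × copies + c × genotype + d × copies × genotype. I need a slope and confidence interval in each background, separately for growth and fermentation, because the responsive background could differ. Treating copies as categories will check for a plateau. Refitting among carriers of the seven-copy parent's haplotype will help separate dosage from linked variants.

Finally, I will compare otherwise identical clones with different counts, including a single-copy clone in the responsive background, and recount during the assay.

Friday's list will be provisional. I do not know that this array changed, and if counts match the parents, the scan stands for the average effect. Otherwise, I will drop CUP1 only if these tests exclude a useful benefit. If dosage matters, later generations must be selected by measured copies.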